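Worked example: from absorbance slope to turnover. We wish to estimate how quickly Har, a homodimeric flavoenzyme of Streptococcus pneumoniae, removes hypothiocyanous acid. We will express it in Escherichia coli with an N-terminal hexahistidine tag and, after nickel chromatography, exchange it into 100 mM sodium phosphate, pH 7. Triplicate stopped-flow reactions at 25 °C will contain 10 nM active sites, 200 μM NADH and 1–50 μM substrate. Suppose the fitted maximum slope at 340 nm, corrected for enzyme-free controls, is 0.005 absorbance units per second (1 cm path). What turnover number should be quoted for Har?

Let's convert the slope first. NADH has an extinction coefficient of 6,220 M⁻¹ cm⁻¹ at 340 nm, so 0.005 per second means 0.80 μM consumed per second. One NADH reduces one HOSCN to thiocyanate and water, and dividing by 0.010 μM active sites gives 80 per second.

Now we ask what else our materials do. Could the histidine tag disturb folding or dimerization? It would have to obstruct the active site or weaken the dimer appreciably. A short, flexible terminal extension rarely does that, and nothing here suggests it has, so naming the construct is sufficient.

Nickel chromatography brings imidazole and traces of metal, and can let flavin escape. Buffer exchange and dilution to 10 nM should leave the contaminants negligible. Flavin loss would lower the result proportionally if we counted empty protein, but our concentration is specified as active sites, which we take to mean flavin-containing sites.

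Finally, NADH can disappear by other routes. Our controls remove its slow decay in phosphate and any direct reaction with HOSCN. They miss enzyme-catalysed oxidation by dissolved oxygen, but that would need to reach 8 per second to contribute even 10%. Such leakage in disulfide-reductase-type flavoenzymes is usually far slower.

We should therefore quote a turnover number of about 80 s⁻¹ per active site for His-tagged Har, at pH 7 and 25 °C with 200 μM NADH. That equals 160 s⁻¹ per dimer, but the per-site value is the conventional one and needs no further division by two.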